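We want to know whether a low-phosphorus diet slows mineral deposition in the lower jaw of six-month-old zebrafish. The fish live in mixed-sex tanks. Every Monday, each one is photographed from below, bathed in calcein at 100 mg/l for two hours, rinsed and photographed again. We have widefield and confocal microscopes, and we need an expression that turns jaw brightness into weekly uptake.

Start with the sources of light inside a jaw outline:

I = B + T + G.

Here B is bone, G is background, and T comes from breeding tubercles. Each side of the jaw has a disc and a row of these keratinized skin spikes, whose dead, leaky cap cells admit calcein.

Subtracting background leaves B + T. Subtracting the prestaining value leaves ΔB + ΔT, because the bath labels both tissues. Subtracting the first week's uptake would cancel ΔT only if it were constant. However, caps can be shed within a day, especially after spawning, and staining returns only after 7–14 days. Unchanging bone can thus appear to decline and recover. T must be removed by location:

1. Anesthetize each fish and mount it ventral side up. Map tubercles in both sexes at every session, using reflected light, fluorescence and an additional side view.
2. Acquire stacks from the skin into the dentary at fixed settings, with a pinhole near one Airy unit and a reflection channel marking the surface.
3. In each stack's orthogonal views, draw the boundary between superficial hollow cones and deeper bone. Brightness cannot separate them.
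4. Mask the epidermis before projecting. Choose a bone region by landmarks, preferably clear of tubercles, which may also shade it.
5. For widefield images, instead exclude every position that ever held a tubercle, stained or not, plus its glow. Sample background outside that zone.
6. Compute F = (mean bone − mean background) / mean fluorescent reference. Uptake is F after staining minus F before.

If T is gone, bone values should not follow it. Log spawning, measure tubercles separately, and investigate any parallel changes, sudden one-sided drops or rebounds over one to two weeks.

This correction is inferred from anatomy, and T's share of the total is unmeasured. Estimate it from masked and unmasked pilot images, locate the dye in endpoint cryosections, and validate against micro-CT or histology.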